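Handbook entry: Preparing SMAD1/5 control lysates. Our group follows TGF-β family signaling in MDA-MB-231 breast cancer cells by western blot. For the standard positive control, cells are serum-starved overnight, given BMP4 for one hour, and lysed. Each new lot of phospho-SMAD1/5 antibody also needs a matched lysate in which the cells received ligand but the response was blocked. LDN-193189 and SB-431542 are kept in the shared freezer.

1. Check the ligand, because it decides the treatment. With TGF-β, LDN-193189 leaves some SMAD1/5 phosphorylation, and clearing it takes a low dose of SB-431542 as well. These cells receive BMP4, which does not signal through TGFBR1, so one drug suffices.
2. Pretreat with 1 µM LDN-193189 alone and keep it present during stimulation, since it inhibits the BMP type I receptors responsible.
3. Run the lysate beside unstimulated and BMP4-plus-vehicle samples, which define the baseline and the full response. Expect the inhibited band to be at or below baseline.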